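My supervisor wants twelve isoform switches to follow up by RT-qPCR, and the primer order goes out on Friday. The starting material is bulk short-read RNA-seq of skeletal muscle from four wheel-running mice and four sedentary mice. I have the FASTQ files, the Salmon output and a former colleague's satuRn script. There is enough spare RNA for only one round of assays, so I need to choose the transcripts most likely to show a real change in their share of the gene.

The primer order depends on the top of my ranking, so false hits there are what will cost us RNA.

Salmon has to apportion reads that fit several isoforms, which makes its estimates noisier than ordinary counts. Dividing by each transcript's overdispersion largely corrects that for edgeR, limma and DEXSeq. I am tempted to drop the corrected table into the inherited script, but it would put more false discoveries among satuRn's leading candidates. Perhaps unequal divisors distort the shares and totals it models, although that explanation is untested. If I run satuRn, it gets raw estimates.

With four mice per group, I expect few calls from it anyway. The rewritten edgeR diffSplice should give much better power with false discoveries under control. DRIMSeq stays too liberal on either input, and so do DEXSeq's transcript tests, so neither will choose my primers.

Here is what I will do:

1. Confirm that I have at least edgeR 4.6 and limma 3.64, and rerun Salmon if it saved no Gibbs or bootstrap resamples.
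2. Import using `catch <- catchSalmon(paths)`.
3. Put `catch$counts / catch$annotation$Overdispersion` into a DGEList with a GeneID annotation column.
4. Apply filterByExpr and then normLibSizes. I will keep the default filter, since candidates gained by relaxing it are less dependable.
5. Fit `fit <- glmQLFit(y, design)`, with running as the second coefficient.
6. Run `ds <- diffSplice(fit, coef=2, geneid="GeneID")`, avoiding the old diffSpliceDGE. This compares each transcript's log-fold-change with those of its sibling transcripts.
7. Rank with `topSplice(ds, test="t", number=Inf)`, because my assays target particular transcripts.

The evidence is mainly the developers' own simulations, and other labs have had mixed outcomes. Before ordering, I will plot biological coefficient of variation against abundance for both tables. Ambiguous transcripts should return to the trend, prior degrees of freedom should increase, and the t-test P-values should pile up only near zero.

Then I will pick the best significant transcripts that primers can distinguish, even if fewer than twelve qualify.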